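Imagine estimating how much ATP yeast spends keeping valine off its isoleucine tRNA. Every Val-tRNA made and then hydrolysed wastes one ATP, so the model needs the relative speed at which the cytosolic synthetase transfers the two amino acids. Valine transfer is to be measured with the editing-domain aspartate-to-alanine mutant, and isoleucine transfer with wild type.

Dividing those rates would build any effect of the mutation into the ATP budget, because

k(Val, mutant)/k(Ile, wild type) = [k(Val, mutant)/k(Ile, mutant)] × [k(Ile, mutant)/k(Ile, wild type)].

Only the first bracket describes selectivity, and in yeast it is near one. The second cannot be assumed: this mutant's steady-state isoleucine charging is three- to fourfold slower, which leaves its transfer rate open. Measure both amino acids in single turnovers with saturating mutant, fit exponentials, and enter the first bracket as the model's estimate of wild-type selectivity.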